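Anyone staining RNA in a nucleus would naturally assume that one bright spot marks the active gene. Yet in fetal muscle, H19 RNA often gathers far from both gene copies, possibly by migrating after synthesis. Only staining the DNA as well exposes the mismatch. Finding a product, however reproducibly, does not establish where it was made.

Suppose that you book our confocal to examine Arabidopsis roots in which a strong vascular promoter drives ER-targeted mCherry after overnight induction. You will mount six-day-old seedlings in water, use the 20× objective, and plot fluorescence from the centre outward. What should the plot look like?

Such a plot equates the address of a product with the address of its maker. If the product can wander, activity gets credited to places that merely received it. Your mCherry is the RNA spot, and the transcribing cells are the gene. Expect a central peak with a tail that could wrongly add the outer layers to your expression domain.

We know from experience with this reporter that, despite ER targeting, some mCherry can be free and pass through plasmodesmata. Staining DNA would not help you, since every cell carries the transgene, but the protein's position within each cell is informative. Switch to high magnification, expose for the faint layers, and section thinly through their nuclei. Source cells show ER strands and an unlit nucleus, whereas probable recipients glow throughout nucleus and cytoplasm. Draw your boundary where clear ER signal ends.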